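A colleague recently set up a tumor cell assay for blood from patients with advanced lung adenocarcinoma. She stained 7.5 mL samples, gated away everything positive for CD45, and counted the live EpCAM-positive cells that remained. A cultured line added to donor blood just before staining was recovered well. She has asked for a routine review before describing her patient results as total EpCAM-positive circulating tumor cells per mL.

The results support only a CD45-negative count. Some patient tumor cells carry CD45, which leukocyte vesicles can deliver, and her first gate removes them. The loss could be around a third, but it varies too widely for a correction factor. Her spiked cells started without CD45 and so could not expose it.

On new, fresh draws, she should combine CD3, CD14, CD16, CD19, CD20 and CD56 in one channel and keep CD45 apart. Among live, nucleated, EpCAM-positive singlets, she should retain all lineage-negative cells, then split them by CD45. That rescue is partial, as tumor cells can also show CD3, CD14 or CD16. Lineage-positive candidates therefore need their own collection tube, followed by imaging and preferably copy-number profiling.

Her total becomes the two lineage-negative subsets plus confirmed lineage-positive cells, divided by 7.5 mL. She should report all three with their healthy-donor backgrounds, and image CD45-positive events for doublets, since that subset's purity is not established.

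For a more informative spike, she can culture the line across a permeable insert from leukocytes for about 16 hours, confirming that it gains CD45 and stays lineage-negative.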